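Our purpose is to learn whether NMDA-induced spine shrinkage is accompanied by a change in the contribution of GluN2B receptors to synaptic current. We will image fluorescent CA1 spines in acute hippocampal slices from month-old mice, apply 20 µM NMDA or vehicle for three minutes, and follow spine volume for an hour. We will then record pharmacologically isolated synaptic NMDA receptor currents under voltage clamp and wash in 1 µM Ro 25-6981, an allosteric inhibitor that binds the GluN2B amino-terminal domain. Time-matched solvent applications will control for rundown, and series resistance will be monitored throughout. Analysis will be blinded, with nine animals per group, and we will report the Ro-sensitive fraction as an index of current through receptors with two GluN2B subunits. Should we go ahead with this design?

Three minutes of 20 µM NMDA is a standard way to induce chemical long-term depression, and serious injury is unlikely in healthy slices at this age. Recording only after imaging also avoids dialysing the cell during induction. NMDA receptor currents may themselves become depressed, but expressing inhibition relative to each cell's own baseline still measures the proportional contribution being sought.

Ro 25-6981 acts slowly and depends on receptor activity, so drift during a long wash-in could be mistaken for block. The time-matched solvent applications and series resistance monitoring cover this. Inhibition of receptors with two GluN2A subunits is negligible at 1 µM, given selectivity of several thousandfold.

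Receptors containing one GluN2A and one GluN2B subunit matter more. They retain one binding site, and inhibitors of this class reduce their current by very roughly a quarter, compared with about 90% for receptors with two GluN2B subunits. That would be a small correction if mixed receptors were rare, but they carry much of the synaptic current in month-old CA1. For illustration, if they supplied 60% of the current and receptors with two GluN2B subunits supplied 15%, they would contribute 15 and 13.5 percentage points of inhibition respectively. About half the Ro-sensitive current would then come from mixed receptors. Replacing half of their current with current through GluN2A-only receptors would lower inhibition from 28.5% to 21%, with no change in the population named in the index. Neither blinding nor additional animals would separate these explanations. Both nevertheless represent a changed GluN2B contribution, which is the question the experiment sets out to answer.

Go ahead with the experimental procedure, but report the result as Ro-sensitive current from GluN2B-containing receptors, including a partial contribution from mixed receptors. That contribution is very likely to be appreciable, so attributing a difference to receptors with two GluN2B subunits would risk naming the wrong population.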